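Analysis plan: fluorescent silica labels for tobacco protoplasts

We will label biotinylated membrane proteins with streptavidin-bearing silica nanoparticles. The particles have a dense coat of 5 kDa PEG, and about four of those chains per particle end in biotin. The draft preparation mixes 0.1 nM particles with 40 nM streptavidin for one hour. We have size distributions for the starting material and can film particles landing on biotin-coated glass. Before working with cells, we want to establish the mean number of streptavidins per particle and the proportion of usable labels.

Loading will be determined from binding activity. Although the draft supplies a hundred proteins per biotin, a rare end group is largely buried among chains as long as its own. Its association constant can fall from about 10⁷ M⁻¹s⁻¹ in solution to roughly 10²–10³ M⁻¹s⁻¹.

1. We will prepare a second coating with 3 kDa background PEG and the same 5 kDa biotin tether. Exposing the ligand is the most important change, and this will be our preferred label.
2. We will plan incubations with f = 1 − exp(−kCt), where f is occupancy, k is the association constant in the brush, C is protein concentration and t is time. The draft predicts only about 1–13% occupancy, leaving most particles empty.
3. Both coatings will be added slowly to stirred streptavidin at 40, 400 and 4,000 nM. The shorter background will provide the saturated reference, provided its activity plateaus.
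4. After washing and matching particle concentrations, we will measure initial capture rates on biotin glass and subtract rates on blocked glass. Rates must lie well below the transport limit, where delivery would mask loading differences.
5. We will calculate mean loading as m = N × (rate/reference rate), with saturated loading N no greater than four. The usable proportion will be reported as 1 − exp(−m), assuming Poisson statistics.
6. Weak preparations will be incubated longer to distinguish slow binding from permanent burial. Below 1/N of the reference rate, we expect empty particles that pass without sticking.

Sizing will serve only to detect aggregation, since empty and active batches can look identical.

These loadings are inferences that assume capture is proportional to protein count. The planning constants rest on limited evidence from gold particles, so our titration must establish how strongly the silica coating hinders binding.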